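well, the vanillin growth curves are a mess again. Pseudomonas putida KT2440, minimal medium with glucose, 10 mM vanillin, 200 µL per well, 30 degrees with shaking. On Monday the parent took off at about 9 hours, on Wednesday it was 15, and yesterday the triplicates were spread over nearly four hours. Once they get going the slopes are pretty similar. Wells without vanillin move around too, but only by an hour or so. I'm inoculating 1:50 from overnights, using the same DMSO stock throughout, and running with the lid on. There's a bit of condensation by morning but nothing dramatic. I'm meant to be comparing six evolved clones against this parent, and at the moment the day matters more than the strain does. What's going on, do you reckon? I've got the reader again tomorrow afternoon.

Most likely it's the state and size of your inoculum. Similar slopes with shifting lags mean that the cells grow fine once adapted. At 10 mM, much of the lag is probably time spent recovering and detoxifying vanillin, so differences in overnight age or viable cell number that cost an hour in glucose alone can cost several here.

The spread among triplicates needs its own explanation if they came from one overnight. There I'd suspect uneven mixing of the DMSO stock or inoculum, followed by evaporation and temperature differences at the plate edge. Check yesterday's layout: outliers around the edge point to position, while scattered ones point to pipetting.

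For tomorrow, I'd do this:

1. Start all seven strains tonight in the same glucose minimal medium, without vanillin. In the morning, dilute to OD600 about 0.1 and grow to about 0.5, allowing three to four hours.
2. Inoculate everything at the same measured OD, say 0.05 in cuvette units, instead of 1:50.
3. Make one batch of vanillin medium, with the stock fully thawed and dissolved, and a control batch with matching DMSO. Mix each strain into its medium in a tube, then dispense the replicates from that.
4. Fill the outer wells with water and scatter the strains across the inner 60. Four vanillin wells and three control wells per strain will fit. Prewarm the plate, and set the lid a degree or two warmer if the reader allows.
5. Use spare wells for blanks and for the parent straight from its overnight, at the same OD and at half that. This shows how much culture state and cell number each matter.

Compare time to a fixed OD against the parent on the same plate, over three independent days, treating day as a block. If the lags still wander, drop to 6 to 8 mM, where small differences should be amplified less. Avoid pre-adapting with vanillin for the main comparison, because a shorter lag may be exactly what your clones evolved.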